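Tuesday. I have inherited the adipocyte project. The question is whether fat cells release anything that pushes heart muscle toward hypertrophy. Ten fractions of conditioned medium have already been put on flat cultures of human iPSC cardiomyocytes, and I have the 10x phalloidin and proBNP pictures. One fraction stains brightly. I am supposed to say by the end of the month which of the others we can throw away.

What would a moderately active fraction look like? Quite possibly like control, since these cells can triple their natriuretic peptide transcripts with no detectable change in shape or staining. Following up only the bright fraction would never reveal that.

So I need 24-hour NPPA and NPPB qPCR on all ten, across several differentiations. I'll discard a fraction only if endothelin-1 and a moderate control, bryostatin-1, both work and both genes stay confidently below my vehicle-based cutoff. Little is known about other lines, so I'll photograph the bryostatin-1 wells to test ours.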